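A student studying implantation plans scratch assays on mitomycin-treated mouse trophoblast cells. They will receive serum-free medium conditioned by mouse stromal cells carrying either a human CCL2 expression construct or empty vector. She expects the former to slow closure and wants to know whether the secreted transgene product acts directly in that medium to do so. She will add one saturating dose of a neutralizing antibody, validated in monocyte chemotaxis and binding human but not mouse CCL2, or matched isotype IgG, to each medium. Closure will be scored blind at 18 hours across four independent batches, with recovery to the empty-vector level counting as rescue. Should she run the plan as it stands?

The two conditioned media could differ in more than human CCL2. Expressing the construct might change stromal secretion, nutrient consumption or cell number, and any of those could slow closure. Does the antibody separate these possibilities? She adds it after conditioning, so those changes remain in place while the human protein is blocked. Rescue would therefore point to CCL2 acting during the scratch assay, whereas an effect already exerted through the stromal cells should persist.

Next I wonder whether the reference could shift. An antibody that also bound mouse CCL2 might remove an endogenous signal and mimic rescue, but this one spares the mouse protein. Matched IgG covers general immunoglobulin effects, and including the neutralizing antibody in empty-vector medium should expose any effect unrelated to the transgene.

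Incomplete blockade could give a misleading negative. However, the dose is saturating, the antibody has been validated functionally, and IgG should remain active for 18 hours. The stromal cells are also no longer present to replenish the ligand. Human CCL2 can activate mouse CCR2, so the species mismatch is no obvious barrier, and the design does not depend on knowing which receptor the trophoblasts use.

Mitomycin largely removes proliferation as an explanation, and any stress from it or from serum withdrawal is shared across the antibody comparison. Blind scoring across four independent batches is reasonable for detecting a clear effect.

Yes, I think she should run the plan as it stands. If the antibody restores closure to the empty-vector level while isotype IgG does not, and leaves the empty-vector cultures unchanged, she will have good evidence that secreted human CCL2 acts in that medium to slow closure.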